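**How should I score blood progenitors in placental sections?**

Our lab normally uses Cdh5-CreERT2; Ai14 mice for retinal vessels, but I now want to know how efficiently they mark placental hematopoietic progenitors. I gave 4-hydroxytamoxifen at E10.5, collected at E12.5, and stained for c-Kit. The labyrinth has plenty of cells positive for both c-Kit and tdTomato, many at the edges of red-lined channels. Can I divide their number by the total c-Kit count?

**Best answer**

That ratio would mix progenitors with trophoblast. Sinusoidal trophoblast giant cells express c-Kit strongly, and your pulse labels them. It also labels syncytiotrophoblast layer I (SynT-I), although it spares layer II (SynT-II). A red-lined channel can therefore be either a maternal blood space or a fetal vessel with labeled endothelium.

Restain for c-Kit, RUNX and CD34, with a nuclear dye. With tdTomato hidden, mark the cells that have c-Kit, nuclear RUNX and a position inside a CD34-lined fetal vessel. Then reveal tdTomato and divide the number of marked cells that are red by the total you marked. Expect roughly 70% after a 1.2 mg gavage.

That figure rests on little evidence, so check the pattern in your own tissue. On a neighboring section, use confocal imaging with MCT1 for SynT-I and MCT4 for SynT-II. The misleading cells should have large nuclei and sit on the maternal side of the unlabeled MCT4 band.

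Finally, a red progenitor need not have arisen in the placenta, since the pulse also marks aortic endothelium.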